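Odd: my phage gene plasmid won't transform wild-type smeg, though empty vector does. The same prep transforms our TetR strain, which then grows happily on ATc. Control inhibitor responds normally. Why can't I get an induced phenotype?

My best bet is that the gene is toxic, but induction never reaches the level you get without TetR. Wild type expresses it flat out, whereas ATc may only partly lift repression. Your control shows that the switch works, but it may need much less protein to stop growth.

Transforming wild type is therefore the more sensitive assay. Repeat it with equal DNA amounts and count colonies per microgram. A reproducible drop of roughly 100-fold or more against empty vector, with normal yields in the TetR strain, supports calling the gene inhibitory, though it can't distinguish killing from arrest.

Next likeliest, leaky expression selected transformants with broken inserts, especially if the TetR strain gave fewer colonies than with empty vector. Less likely, the gene only blocks plasmid establishment, or the two hosts differ in some other way.

Transform the TetR strain again and plate directly on selection with 0, 100 and 500 ng/mL ATc, alongside empty vector, keeping plates dark. Losing colonies only on ATc suggests your earlier clones were escapers or that freshly transformed cells are more vulnerable. Also spot tenfold dilutions of existing clones, since streaks hide partial inhibition.

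Meanwhile, recover plasmid from three ATc-tolerant clones through E. coli, sequence it, and retransform wild type. An intact plasmid that still gives no colonies points to insufficient induction. If it's mutated, screen fresh clones.

If you need an inducible phenotype, try a stronger ribosome binding site or an acetamide-inducible vector. More ATc or a more weakly expressed tetR may still fall short. Include an early-stop version of your gene too: if that transforms wild type, you have good evidence that the protein is responsible.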